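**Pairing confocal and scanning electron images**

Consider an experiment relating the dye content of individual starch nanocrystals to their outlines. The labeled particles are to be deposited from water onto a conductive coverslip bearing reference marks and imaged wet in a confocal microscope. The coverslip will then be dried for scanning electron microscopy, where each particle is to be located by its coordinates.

Coordinates identify a particle only if it stays put. On TEM grids, GFP-labeled bacterial cellulose nanocrystals dried from water change position and tend to aggregate, while drying before imaging greatly weakens their fluorescence. Deposition in 1% gelatin allows them to be matched.

Whether starch on a coverslip needs or benefits from this treatment has to be checked. Prepare identical coverslips with and without 1% gelatin, giving both mixtures the same warming. Map roughly 20 spots on each, dry, and count the unmoved, unclumped particles. Choose gelatin if it recovers more and their outlines remain distinct.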